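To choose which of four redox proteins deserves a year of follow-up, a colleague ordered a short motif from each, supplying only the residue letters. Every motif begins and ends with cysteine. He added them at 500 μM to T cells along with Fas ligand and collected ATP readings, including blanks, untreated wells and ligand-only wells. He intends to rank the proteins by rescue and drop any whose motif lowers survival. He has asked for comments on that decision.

The ranking should wait until he knows how the peptides terminate. Inside a protein, a motif is joined to its neighbors by amide bonds. A default synthesis leaves a free amine and carboxyl group instead. Short peptides with terminal cysteines can be severely toxic in that form even when the capped form protects, so he could discard his best protein because of an ordering choice.

He should first pull all four certificates and check them against any published methods he relied on. H- and -OH indicate free ends, in which case he should anticipate low survival and scant rescue at this dose. The remedy is to remake the panel with N-terminal acetyl and C-terminal amide groups, shown as Ac- and -NH2, including a cysteine-to-serine partner for each motif.

Next, each peptide needs a series without ligand, from around 10 to 600 μM, at the screen's cell density, medium and exposure time. Percent viability equals 100 × (treated − blank)/(untreated − blank), and a dose qualifies at approximately 90% or above. Running the old stocks alongside is worthwhile because evidence for the toxicity is sparse. Relief by catalase would support peroxide as its cause, which remains a hypothesis.

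For the new screen, he should incubate the capped peptides with dithiothreitol at 37°C for 30 minutes, using no less than one equivalent per disulfide. He should confirm free thiols by Ellman's assay, accounting for the reductant's signal, and equalize carryover across controls. Otherwise, differences in oxidation could distort the ranking.

He can then add peptides at the same time as ligand and require preservation of both ATP and membrane integrity. The serine partners reveal thiol dependence but cannot certify safety.

Even that ranking applies only to this death model. Toxicity from a free-ended fragment is no basis for calling the whole protein harmful.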